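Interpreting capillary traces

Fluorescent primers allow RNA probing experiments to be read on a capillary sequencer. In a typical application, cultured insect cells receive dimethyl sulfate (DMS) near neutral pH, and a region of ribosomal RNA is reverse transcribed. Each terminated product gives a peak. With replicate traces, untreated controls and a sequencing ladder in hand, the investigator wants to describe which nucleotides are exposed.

Most people begin by telling the software to retain only A and C peaks. That filter suits folding restraints, but applied to the whole profile it can erase signs of pseudouridine, which looks like U in the ladder and seems more reactive toward DMS.

Integrate every peak first, and plot reproducible U and G signals above background in a separate color. Compare the uridines with known modification sites, then test them with the carbodiimide CMCT before proposing any structural cause.

Use about 30 micrograms of total RNA that has never seen DMS. React it with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer (near pH 9, 37 °C, 10 minutes). After precipitation, strip the G and U adducts in 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, 37 °C, four hours). Reverse transcribe and overlay the trace on a control without CMCT. A surviving CMCT-dependent peak at a DMS-reactive U probably marks accessible pseudouridine, whereas widespread G and U peaks suggest incomplete stripping.

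Evidence for this DMS response is sparse and inconsistent across laboratories, so verify it for each RNA.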